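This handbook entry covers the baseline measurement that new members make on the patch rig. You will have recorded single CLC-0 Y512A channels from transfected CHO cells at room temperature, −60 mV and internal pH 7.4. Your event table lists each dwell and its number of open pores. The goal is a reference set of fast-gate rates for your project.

1. Fit the initial straight segment of the semilogarithmic cumulative zero-current dwell plot. This gives the fast closed-time constant, normally near 10 ms.
2. Flag zero-current dwells exceeding five time constants, about 50 ms. Y512A still inactivates often, and slow closures under 200 ms escape visual inspection.
3. Strike out each flagged dwell and its two transitions before computing rates, because leftover inactivated time makes opening look too slow.
4. Repeat using four to ten time constants, since five is only a convention.
5. Choose C212S when your project allows, because its slow gate closes far less.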